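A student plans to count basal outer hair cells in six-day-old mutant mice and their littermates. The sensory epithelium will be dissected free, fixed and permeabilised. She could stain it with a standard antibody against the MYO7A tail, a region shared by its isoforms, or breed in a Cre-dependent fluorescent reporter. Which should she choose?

Poor antibody penetration is little concern in an exposed, permeabilised epithelium.

The count does depend on one marker reaching every subtype, since unmarked cells would be scored as lost. That error requires a marker selective for something that some cells lack. The standard Myo7a promoter is such a tool. It reports only the canonical isoform, strongly in inner hair cells, weakly in apical outer hair cells and scarcely at all in basal ones, which probably use another start site. It must be replaced to target them.

Her stain involves no promoter fragment. The antibody binds a shared region, so it detects MYO7A wherever transcription began, and it labels basal outer hair cells. She should stain as usual and count cells per unit length at matched positions, without breeding a reporter.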